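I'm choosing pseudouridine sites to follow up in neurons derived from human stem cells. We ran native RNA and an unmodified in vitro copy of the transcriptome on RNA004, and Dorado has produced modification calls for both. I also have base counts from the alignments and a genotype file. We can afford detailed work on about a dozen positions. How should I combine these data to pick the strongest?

Rank on Dorado's calls after background correction. Those base counts invite a U-to-C filter, but genuine pseudouridines often yield almost no miscalls with this chemistry. Don't score Cs as modified either; misalignment can cause them.

Exclude variants and require 20 reference-matching reads called modified or canonical. From their modified percentage, deduct the percentage for the same centred 9-mer in your identically processed copy. Pick the highest scores of at least 20%, withholding high confidence until another technique agrees. This hasn't held uniformly across laboratories, so test your picks using synthetic RNAs with and without pseudouridine.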